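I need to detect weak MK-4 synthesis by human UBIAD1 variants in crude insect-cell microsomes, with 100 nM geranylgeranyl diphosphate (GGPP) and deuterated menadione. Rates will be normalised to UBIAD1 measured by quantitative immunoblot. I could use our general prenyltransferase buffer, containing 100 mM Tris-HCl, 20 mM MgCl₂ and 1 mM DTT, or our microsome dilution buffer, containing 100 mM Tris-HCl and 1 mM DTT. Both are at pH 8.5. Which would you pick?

Unequal expression is the usual objection to comparing variants, and your immunoblot deals with it. What I'd question is the word "general" on that first bottle. A general recipe records what suits many related reactions, and any one of them may be an exception. Near a detection limit, an unsuitable ingredient can turn a small signal into an apparent zero.

Here the ingredient is magnesium, and the exception is your donor. With microsomal UBIAD1, additions up to 30 mM can help the geranyl and farnesyl diphosphate reactions while progressively reducing MK-4 formation from GGPP, for reasons still unproven. At 20 mM, you might classify a partly working variant as dead.

I'd pick the dilution buffer, since MK-4 formation under conditions like yours tends to be greatest with no added metal. Microsomes carry some magnesium of their own, so this doesn't imply that the enzyme needs none.

Other groups' findings are mixed, so confirm the choice on wild-type microsomes before using up the variants. Measure MK-4 at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and stay at zero unless an addition clearly helps. Repeat that for any other donor. If you purify the variants or wash them with a chelator, they may benefit from magnesium even with GGPP, so determine both the magnesium and pH optima again.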